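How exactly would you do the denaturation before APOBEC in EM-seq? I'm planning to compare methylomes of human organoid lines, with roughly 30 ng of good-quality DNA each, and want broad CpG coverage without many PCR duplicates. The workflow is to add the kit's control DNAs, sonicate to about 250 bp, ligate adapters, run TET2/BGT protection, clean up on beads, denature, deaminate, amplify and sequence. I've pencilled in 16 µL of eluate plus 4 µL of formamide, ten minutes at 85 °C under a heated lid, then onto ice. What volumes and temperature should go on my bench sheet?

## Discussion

What does this step have to achieve? APOBEC needs single-stranded DNA. Any stretch that stays paired can escape deamination and read as methylated. So I need the strands to part and stay apart.

Will they part? Four microlitres in twenty gives 20% formamide. The eluate is low in salt, and the inserts are only about 250 bp. I expect 85 °C to be enough, even for most CpG islands.

Will they find each other again? That depends on how crowded the matching strands are. Thirty nanograms is roughly nine thousand haploid genomes, so unique sequences have almost no chance of meeting a partner. Satellite repeats could pair sooner, but they matter little for broad CpG coverage. The shared adapter stems are short. Quick chilling limits pairing during setup, and the unmethylated lambda control will reveal a general conversion failure.

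Could the sample interfere with the enzyme? Purified organoid DNA brings nothing unusual, and the bead cleanup removes the TET2 reagents. The formamide is diluted in the deamination mix, as the kit intends. Would sodium hydroxide give fewer duplicates? I see no reason to expect that. Duplicates depend mostly on recovered molecules and sequencing depth, and 30 ng is comfortably within the kit's range.

I am confident your pencilled conditions are right. On the sheet, I would write 16 µL of eluate plus 4 µL of formamide, mixed and spun down. Incubate for ten minutes in a block preheated to 85 °C, with the heated lid on. Move straight to ice and let the tubes cool fully, about two minutes. Then add the deamination mix for your kit version and carry on as usual.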